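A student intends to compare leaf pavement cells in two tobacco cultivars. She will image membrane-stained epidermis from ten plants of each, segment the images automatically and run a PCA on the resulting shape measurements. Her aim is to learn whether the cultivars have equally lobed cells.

Question 1. Would overlapping PCA clusters establish equal lobing?

No. In Arabidopsis cotyledons, PaCeQuant often measures cells as smaller and less lobed than semi-manual outlining does, and a more-lobed mutant can overlap wild type. If her software treats tobacco similarly, a real difference could go unnoticed.

Question 2. What should she check before remeasuring everything?

She should superimpose the detected boundaries on the raw images and trace every complete cell in a few fields per cultivar. If the program skips or divides large, lobed cells, matching the two sets will expose that. Differing averages alone cannot identify the better method.

Question 3. How should she reach her conclusion?

Where the boundaries match, she can retain the automated values. Otherwise, she should outline all in-focus cells touching each field's diagonal, without knowing the cultivar. She then tests circularity (4π × area / perimeter²) and solidity (area / convex hull area) individually, with lower values generally indicating more lobing. She should report equivalent lobing only if confidence intervals based on plants exclude a meaningful gap.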